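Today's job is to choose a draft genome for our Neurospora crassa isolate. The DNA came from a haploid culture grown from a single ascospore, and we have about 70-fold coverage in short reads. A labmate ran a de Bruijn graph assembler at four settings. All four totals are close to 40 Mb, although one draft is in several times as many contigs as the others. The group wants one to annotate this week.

The usual first move is to take the most contiguous draft with good gene completeness. Is there any reason to hesitate? In a diploid with around 1% heterozygosity or more, a broken assembly can swell with separately assembled alleles while losing real sequence, and I would map the reads back to look for reduced depth and heterozygosity. This culture is haploid, however, so there is no second allele to split off. I will compare N50 and BUSCO completeness, run the routine contamination screen, and send the best draft for annotation.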